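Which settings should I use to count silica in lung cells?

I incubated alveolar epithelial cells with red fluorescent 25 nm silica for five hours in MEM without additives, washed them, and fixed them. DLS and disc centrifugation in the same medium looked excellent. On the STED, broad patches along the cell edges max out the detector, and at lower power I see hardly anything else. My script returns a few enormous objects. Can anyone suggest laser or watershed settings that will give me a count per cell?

The best fix is to redo the exposure with 10% fetal bovine serum in your MEM. Those patches are very likely silica agglomerates, which can form on cell surfaces when serum is missing. Your DLS and centrifuge results can be perfectly correct, because they only examine particles floating in the medium.

Settings will not recover these slides. You have already found that avoiding saturation costs you the faint particles, and watershed needs dips between peaks that solid patches do not provide.

Make a fresh dilution in the complete medium at about 1.2 µg/mL, or roughly 9 × 10¹⁰ particles/mL. Keep your five-hour incubation, wash twice, and fix. Look at one coverslip before doing the rest, since this recipe is not established for every line or coating. You want scattered spots with no big patches. If patches return, lower the concentration. Don't rely on another DLS run, as serum proteins mask particles this small.

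Then rerun your script, keeping only fully internal objects. Call the result objects per cell with serum, since each could hold several particles.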